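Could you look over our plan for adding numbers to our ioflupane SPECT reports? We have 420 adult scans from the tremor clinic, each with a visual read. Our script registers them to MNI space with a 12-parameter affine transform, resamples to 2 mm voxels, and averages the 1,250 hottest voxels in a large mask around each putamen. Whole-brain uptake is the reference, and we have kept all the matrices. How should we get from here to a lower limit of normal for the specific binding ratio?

Change the voxel count before setting any limit. Striatal volume grows only as intracranial volume^0.4, so stretching a small head to fit the template leaves its striata oversized. Your 1,250 voxels then cover just the brightest core, inflating the ratio and possibly hiding disease. Large heads read too low.

1. From each native-to-template matrix, in millimeters with voxel scaling removed, compute DET = |det(A[:3,:3])|. Expect values near 1.4. Smaller heads must have larger values, or the matrix needs inverting.
2. Average the hottest **N = round(1250 × DET^0.6)** voxels per side, making sure the masks comfortably exceed the largest N.
3. Divide by reference uptake, subtract 1, and classify on the lower side.
4. Derive your limit from the recalculated normal scans, whose ratios will be roughly a tenth lower.

Then regress normal ratios on DET under both counts. The positive correlation should weaken without disappearing, and the normal range should tighten. Expect a modest gain in classification. Evidence across cameras is thin, so check it against your visual reads.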